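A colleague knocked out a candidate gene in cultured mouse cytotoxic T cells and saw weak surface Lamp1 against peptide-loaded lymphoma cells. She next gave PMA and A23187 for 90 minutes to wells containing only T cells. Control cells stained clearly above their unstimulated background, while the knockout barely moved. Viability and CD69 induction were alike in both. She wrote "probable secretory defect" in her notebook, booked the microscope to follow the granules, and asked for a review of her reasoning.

Her reasoning is sound, and she should keep the booking.

A failed drug rescue can mislead when the missing Lamp1 is the portion that targets elicit. PMA and ionophore bypass proximal TCR signalling, but that extra secretion still needs integrin-mediated contact. A cell that grips poorly can then pass for one that cannot release granules, even with normal CD69.

Her drug-treated wells, however, contained only T cells. The controls responded clearly without a target, and the knockout did not. Poor attachment to targets cannot explain that difference, so she has no need to put conjugation or tension assays ahead of the granule work.

She should first compare granule numbers and total Lamp1, to confirm that there is something to release. She can then label the granules and follow their transport, docking and fusion, looking for the earliest step that fails. Restoring the gene should restore secretion.

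Experience with these drugs is mixed between laboratories, so she should keep unstimulated wells in each repeat and confirm that controls still rise clearly above them.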